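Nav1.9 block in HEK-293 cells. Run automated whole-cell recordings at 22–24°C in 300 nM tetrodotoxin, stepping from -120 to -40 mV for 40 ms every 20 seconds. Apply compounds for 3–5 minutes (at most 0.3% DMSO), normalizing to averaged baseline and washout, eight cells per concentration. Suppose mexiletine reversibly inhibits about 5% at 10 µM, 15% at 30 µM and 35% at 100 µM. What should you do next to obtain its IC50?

Let's see what our three points imply. For simple one-site block, the IC50 equals the concentration times the unblocked fraction divided by the blocked fraction. We get about 190, 170 and 186 µM. That agreement is encouraging, but we haven't reached half block, so it is still an extrapolation.

What else differs between drug and reference? If baseline and washout lack DMSO, a reversible solvent effect would not cancel. But at 0.3% or less we expect a few percent at most, far short of 35%. If DMSO is constant across doses, the 5% inhibition at 10 µM already leaves little room for it. Matching solvent throughout takes care of this.

We also assume that averaging baseline and washout cancels drift, and Nav1.9 currents can run up or down. That works when drift is roughly linear, the measurements are evenly spaced and washout is complete. The reversible, orderly block gives us no sign of trouble. Higher doses may wash out more slowly, but even 80% recovery would only turn a true 85% block into about 83%, too little to change our conclusion.

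So we should extend the concentration range with the same protocol, adding 300 µM, 1 mM and about 2 to 3 mM, and repeating 100 µM to link the runs. We expect roughly 60%, 85% and a little over 90% inhibition at the new doses. Mexiletine hydrochloride is water-soluble enough to reach these without exceeding 0.3% DMSO, and we should check the final pH, allow full washout and run time-matched vehicle wells. We then fit a Hill curve to the whole range, expecting an IC50 near 180 to 200 µM. We report it for this holding potential and pulse rate, since infrequent steps from -120 mV mainly measure resting-state block.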